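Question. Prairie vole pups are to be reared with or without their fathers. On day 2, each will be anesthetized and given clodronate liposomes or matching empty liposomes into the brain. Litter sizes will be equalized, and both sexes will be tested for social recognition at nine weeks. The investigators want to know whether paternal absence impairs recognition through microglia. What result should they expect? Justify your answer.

Model answer. No animal here experiences the rearing condition without an additional challenge to the proposed mediator. Two mild challenges acting on the same cells can sometimes cause harm that neither causes singly. Eliminating those cells then abolishes the harm, just as it would if only one challenge mattered.

The investigators may therefore see poor recognition confined to fatherless voles given empty liposomes, under either of two accounts. Paternal absence might act through microglia unaided, or it might matter only in pups also subjected to particles, anesthesia and injection. In the second case, they would report a cost of fatherlessness that uninjected voles never pay.

Limited evidence indicates that empty liposomes alter microglia in newborn rats. Whether they do so in voles, and whether this affects behavior, must be checked before a firm prediction is possible.

Both family types should include saline and uninjected pups alongside the liposome groups. Extra pups should be examined about 24 hours after saline or empty liposomes, scoring the percentage of unbranched microglia, since average branching can hide a change. The rearing effect should then be compared across treatments within each sex. If paternal absence alone acts through microglia, all three controls should show a comparable deficit, and clodronate should reduce it.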